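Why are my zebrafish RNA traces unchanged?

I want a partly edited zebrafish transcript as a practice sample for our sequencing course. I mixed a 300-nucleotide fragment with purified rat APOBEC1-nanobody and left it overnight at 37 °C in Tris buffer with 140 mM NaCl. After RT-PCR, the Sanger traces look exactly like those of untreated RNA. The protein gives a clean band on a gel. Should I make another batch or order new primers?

Best answer: Each edited C is read as T after RT-PCR, so a Sanger trace shows the edited fraction as a small T peak under the C. Anything below roughly 5–10% disappears into noise. This enzyme manages only about 25% overnight in favorable conditions, and salt inhibits it strongly. Just 75 mM NaCl can flatten the signal, as can cooling to 25 °C, so your buffer could make good protein look dead.

Before replacing anything, repeat in 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and about 20 mM final NaCl. Add up each component's salt as stock concentration × added volume / reaction volume. Protein in 300 mM NaCl brings in 75 mM if it fills a quarter of the tube, so keep it concentrated.

Incubate 1.2 µM enzyme with 0.1 µM RNA for 16 hours at 37 °C. Calculate T/(C+T) from sense-strand peaks, especially at unpaired cytosines following A or U.

Labs report mixed results, so check your construct at 20, 50, 75 and 150 mM alongside a no-enzyme tube.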